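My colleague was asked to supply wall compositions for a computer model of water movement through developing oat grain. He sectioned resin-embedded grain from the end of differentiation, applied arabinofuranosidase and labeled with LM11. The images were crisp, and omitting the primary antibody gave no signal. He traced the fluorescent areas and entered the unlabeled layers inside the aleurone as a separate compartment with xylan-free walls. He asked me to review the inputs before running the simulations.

The xylan-free compartment is unsupported, and every prediction involving it would inherit the error. At this stage, oat has three to four layers beneath the aleurone whose xylan stays almost invisible after arabinofuranosidase but labels strongly following NaOH. Acetyl groups, which survive his enzyme, are the likely reason. His control addresses stray secondary binding and cannot reveal missed xylan.

I recommend redrawing the compartments from new sections as follows.

1. He should cut a consecutive series, immerse it in 2 M urea for 30 minutes to swell the walls, and rinse thoroughly with PBS.
2. The essential addition is NaOH. A reasonable first attempt is 0.1 M at room temperature for 30–60 minutes. He should bracket those conditions and take the mildest that reaches a labeling plateau without tearing or detaching tissue.
3. Neighboring sections should receive his original enzyme or plain buffer. An optional lichenase treatment would test for obstruction by mixed-linkage glucan.
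4. All slides need PBS rinses until neutral, usually three lasting five minutes each, followed by 30 minutes in PBS containing 1% BSA.
5. LM11, diluted in the same solution, should stay on for at least one hour at room temperature and then overnight at 4 °C, before his usual detection.
6. Extra unmasked sections should lose their signal when digested with xylanase or probed with antibody premixed with wheat arabinoxylan.
7. Using one set of microscope settings, he should examine the disputed layers specifically, since overall brightening can conceal a local failure.

The alkali images can tell the model where xylan is detected, but concentrations must come from chemical analysis. He should also avoid relabeling the compartment "acetylated". That interpretation has only qualitative support, and NaOH additionally removes ferulate esters and relaxes wall structure. Extending the model to younger grain or another cereal would require the same checks again.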